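It is easy to read "saturating repressor" as "no expression". A T7 promoter in E. coli keeps producing even then, and stronger promoters leave more output, so a model that ignores this exaggerates repression.

"No inducer" misleads too. A multicopy plasmid can leak enough of a missing enzyme to restore a bacterial mutant's polysaccharide secretion. In each case, the label describes a treatment without establishing how much activity remains.

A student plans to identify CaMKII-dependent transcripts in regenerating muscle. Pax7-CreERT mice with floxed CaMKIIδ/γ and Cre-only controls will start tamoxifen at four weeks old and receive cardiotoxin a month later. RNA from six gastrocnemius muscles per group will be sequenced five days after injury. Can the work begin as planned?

Match the parts before deciding.

| Case | Assumed zero | What remains |
|---|---|---|
| Promoter | Full repression | Continuing transcription |
| Plasmid | No inducer | Leaked enzyme |
| Muscle | Deleted genes | Kinase made earlier |

Remaining kinase would probably keep some target transcripts near normal, and they would be missed. The bacterial cases involve ongoing production, whereas this one involves a store that must be cleared. On preliminary evidence, CaMKII can persist in quiescent satellite cells for three months or more, so a month's delay is no assurance.

The student should give six daily tamoxifen doses, continue weekly until week 8, and then injure all groups to dilute the protein through division. After eight weeks of regeneration, a blot of myoblasts from a separate injured cohort should show that CaMKII is gone. Only if it does should the student reinjure the same muscle and collect RNA five days later.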